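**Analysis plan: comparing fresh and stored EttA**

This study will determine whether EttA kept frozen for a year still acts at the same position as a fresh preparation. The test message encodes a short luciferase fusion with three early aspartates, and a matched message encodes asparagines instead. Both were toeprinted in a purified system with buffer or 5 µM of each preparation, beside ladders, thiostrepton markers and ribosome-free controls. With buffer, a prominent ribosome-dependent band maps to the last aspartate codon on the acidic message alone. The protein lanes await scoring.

**Choice of readout.** Scoring the loss of a band fails when acidic residues destabilise ribosomes so much that no toeprint survives without the factor. Such templates call for capture with the hydrolysis-defective variant EttA-EQ2. Here the buffer reaction already contains a motif-specific complex that withstands primer extension. We will therefore use the ordinary comparison and will not add a trapping reaction.

**Scoring.** We will confirm the P-site assignment by counting 15–16 nucleotides upstream of the band. Its background-corrected intensity will be divided by the total lane signal, and each protein lane will be compared with buffer. The asparagine message will be scored at the same position under each treatment. We will also inspect the start-codon signal, so that arrest at initiation is not mistaken for relief of the stall.

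**Interpretation.** Clearance by both preparations will indicate that both rescue this stable stall. Clearance by fresh protein alone will point to lost activity in the stored sample. If neither clears it, we will draw no conclusion about storage.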